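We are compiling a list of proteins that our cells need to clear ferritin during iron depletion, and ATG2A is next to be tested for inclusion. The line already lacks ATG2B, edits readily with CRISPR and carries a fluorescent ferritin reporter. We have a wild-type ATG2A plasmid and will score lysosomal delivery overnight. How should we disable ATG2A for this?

Any way of disabling a protein with several jobs may stop more than one, which causes trouble if you blame a particular job. Knocking down Sec22b to block one delivery route in immune cells, for example, can also deplete a class of endosomes, possibly by misrouting.

Similarly, ATG2A mutants labelled transfer-deficient may also fail to tether membranes despite normal expression and localisation, so their phenotypes can overstate the need for lipid transfer.

Your list, though, asks only whether the protein is needed. Losing tethering, transfer or both gives the same answer to that question. Make an ordinary knockout, confirm that the protein is gone, and add back wild type. If ferritin delivery falls and then recovers, list ATG2A as required in this background. You need no tethering assay or caveat.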